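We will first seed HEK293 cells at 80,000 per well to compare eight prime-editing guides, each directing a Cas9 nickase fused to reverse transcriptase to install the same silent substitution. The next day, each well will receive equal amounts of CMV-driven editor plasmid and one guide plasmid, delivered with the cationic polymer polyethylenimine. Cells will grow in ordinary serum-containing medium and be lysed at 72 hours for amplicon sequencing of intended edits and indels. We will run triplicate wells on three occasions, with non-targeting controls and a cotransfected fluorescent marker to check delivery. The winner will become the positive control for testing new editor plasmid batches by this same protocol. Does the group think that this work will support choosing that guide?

Could uneven delivery crown the wrong guide? Polyethylenimine transfects HEK293 cells well, serum included, and the CMV promoter is strong in them. The editor plasmid is large, but every well receives the same one, so its size should affect overall yield without favouring any guide. The fluorescent marker would expose a failed well, and three separate occasions will show whether a lead survives day-to-day variation.

What about mismatch repair removing the substitution? Prime editing leaves a new strand paired with an unedited one, and repair can restore the original base. Yet all eight guides install the same change in the same cells. Guides nicking opposite strands could create different mismatches and be repaired differently, but would that mislead anyone? The winner will face that same repair in every future batch test, so any such difference is part of the performance being selected.

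Is 72 hours too early, or so late that editing saturates and conceals a weak batch? Three days allows expression, nicking, reverse transcription and a few divisions to fix the edit. Prime editing after transient transfection is usually still incomplete then, so a substantially poorer plasmid should give fewer edits. A silent change is also unlikely to alter growth enough to distort the percentages.

Then I wonder whether the best of eight might simply be lucky. If a well gave 10,000 reads at 20 percent editing, read sampling error would be about 0.4 percentage points, so transfection variation should dominate, and the replication addresses that. Non-targeting controls reveal background errors, and indel counts expose a guide that edits messily. Two close guides might swap places by chance, but either would then serve, since a positive control only needs a strong, repeatable signal.

I am confident that this work will support choosing the guide, because the candidates are compared under the very conditions in which the winner will be used. Go ahead as planned.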